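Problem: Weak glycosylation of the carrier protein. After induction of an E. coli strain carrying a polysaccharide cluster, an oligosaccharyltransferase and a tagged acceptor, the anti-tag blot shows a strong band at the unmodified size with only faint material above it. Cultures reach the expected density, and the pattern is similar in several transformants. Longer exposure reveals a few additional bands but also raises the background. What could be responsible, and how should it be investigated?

Most likely, the carrier is being made faster than it can be glycosylated, or too little lipid-linked glycan is available. First confirm that the faint bands are conjugate: affinity-purify the carrier and blot with anti-tag and anti-glycan, alongside a control lacking the transferase. This will tell you more than longer exposures.

Then consider these causes in order:

1. Carrier expression outruns export or transfer. Reduce its inducer five- to tenfold and express overnight at 25 to 30°C. Compare periplasmic and whole-cell samples, since cytoplasmic carrier cannot be modified, and try a DsbA or PelB signal peptide if export is poor.
2. Glycan is scarce or diverted. Use a waaL deletion strain for production, and test the cluster in its ligase-positive parent. A weak LPS ladder there suggests a damaged cluster or a missing precursor or initiating enzyme. In K-12, leftover O-antigen genes can also hinder some systems, such as PglL with Klebsiella O2 galactan. If the LPS ladder is good but conversion is low without waaL, try deleting wbbH through wbbL, provided your pathway doesn't borrow those enzymes, and compare both hosts under identical conditions.
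3. The transferase is poorly expressed or mismatched. Blot membrane samples without boiling them, as heat aggregates these enzymes. PglB prefers a reducing-end acetamido sugar, whereas PglL and PglS accept a wider range but need their own acceptor tags.
4. The site is inaccessible. Move it to a flexible terminal linker or add tandem copies.

Run the induction, fractionation and LPS checks together. If they reveal nothing, substitute a proven acceptor, such as AcrA for PglB. Rescue implicates your carrier, while continued failure justifies changing the transferase.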